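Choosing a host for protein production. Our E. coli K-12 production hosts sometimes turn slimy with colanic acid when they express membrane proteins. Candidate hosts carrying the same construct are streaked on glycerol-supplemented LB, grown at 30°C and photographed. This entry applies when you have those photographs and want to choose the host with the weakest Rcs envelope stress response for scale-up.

Do not choose from the photographs. Slime can mainly reflect polymer that cells have released, so a nearly dry host may be strongly activated and keeping its capsule attached. Leave the hosts unranked until you have measured transcripts.

1. Grow the candidates and their parent in broth matching the plate medium and temperature, since both affect capsule. Sample exponential and stationary phases, because the order can change.

2. Before harvesting, spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by starting turbidity. Keep any cloudy supernatant in your sample, because cells with anchored capsule can stay suspended and would be poured away.

3. If cells resist pelleting, check that they still resist after dilution and that added wild-type cells pellet normally. This excludes viscous medium.

4. Measure *wza* and *rprA* by RT-qPCR, normalizing to 16S rRNA and then to the parent. Base your choice on this step, because *wza* reports capsule transcription and *rprA* gives a second reading of Rcs activity.

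5. Boil whole culture for 15 minutes, clarify, digest nucleic acids and protein, and dialyze. Assay fucose against standards with sulfuric acid and cysteine near 400 nm. Using whole culture captures both attached and released polymer.

6. Spin an unboiled aliquot at 15,000 × g for 30 minutes and process only the clear top zone likewise. Do not filter, because 0.45 µm membranes can retain free polymer. Cell-free fucose divided by total fucose is the shed fraction, and the rest is cell-associated.

7. Confirm that deleting *wcaJ* or *rcsB* removes both slime and poor pelleting, which ties them to capsule.

Do not assume that the driest host is the most stressed, either. Evidence for the mismatch is limited, and broth may differ from agar, so let your own measurements decide.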